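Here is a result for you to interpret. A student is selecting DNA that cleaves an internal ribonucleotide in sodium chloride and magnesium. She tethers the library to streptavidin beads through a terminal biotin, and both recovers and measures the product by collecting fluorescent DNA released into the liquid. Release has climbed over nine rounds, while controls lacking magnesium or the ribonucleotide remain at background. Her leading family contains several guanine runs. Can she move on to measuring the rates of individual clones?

Salt and guanine runs may remind you of a problem in selections that excise product from urea gels. There, cations carried into the loading buffer let intact strands fold, run too fast and get collected as though they were shorter. That is why those samples need chelation, desalting, heating and immediate loading.

But look at how she separates her molecules. She collects what comes off a bead. Neither her selection nor her measurement involves gel mobility, and a strand that merely becomes compact is still tethered by its biotin. Her controls also argue against simple leakage. The ordinary reading is the right one: the pool is gaining cleavage activity, and she should go ahead.

First, she picks representatives of the abundant families, including the guanine-rich one. Real catalysts can contain guanine runs, so she has no reason to discard it.

Second, she prepares each clone with the biotin on one side of the ribonucleotide and the fluorophore on the other. She binds it to beads and washes without magnesium until the background is low and steady.

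Third, she starts the reaction with her usual selection buffer at her usual temperature. She runs the same two controls alongside, as she would for any release assay.

Fourth, she withdraws equal portions of well-mixed suspension at a series of times, stops each with excess EDTA, removes the beads and reads the liquid. She subtracts background and divides by the total signal initially bound in a portion to get the fraction released.

Finally, she fits the time course. If it has a single phase, she uses F(t) = A(1 − exp(−kt)), where A is the plateau and k is the observed rate constant. She repeats the measurement and ranks the clones. She has no need to add a desalting step or repeat her selection.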